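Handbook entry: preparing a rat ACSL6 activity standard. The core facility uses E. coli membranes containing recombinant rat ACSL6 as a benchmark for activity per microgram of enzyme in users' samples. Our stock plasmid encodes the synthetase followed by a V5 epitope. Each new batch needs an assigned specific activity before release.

Standards are commonly accepted once rates are linear and above background, but an impaired enzyme passes both tests. C-terminal tagging can cut human ACSL6 activity about tenfold against N-terminal tagging.

1. Tag the N-terminus and leave the C-terminus native, because additions there probably hinder catalytic closure.
2. Compare separately expressed old, new and untagged proteins, because results vary between labs and rat ACSL6 may differ.
3. Normalize background-corrected rates using one anti-ACSL6 antibody, so that amounts are comparable.
4. Release untagged material if activities disagree, since even published values from tagged enzymes may not be native.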